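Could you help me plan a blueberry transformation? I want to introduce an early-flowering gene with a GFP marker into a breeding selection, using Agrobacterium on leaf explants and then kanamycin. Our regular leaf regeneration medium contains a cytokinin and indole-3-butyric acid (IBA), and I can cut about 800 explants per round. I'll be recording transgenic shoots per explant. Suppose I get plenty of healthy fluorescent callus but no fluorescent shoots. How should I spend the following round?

Most people would lengthen co-cultivation or raise the hormones they already use. Both can miss a medium that works. In the grapevine Podarok Magaracha, benzyladenine with IBA regenerates most untransformed leaves, but inoculated leaves on kanamycin produce GFP-positive callus and no transgenic plants. More IBA makes no difference to that outcome. Exchanging it for about 0.4 mg/L indole-3-acetic acid (IAA) gives occasional transgenic shoots.

Why should that be? Infected cells under selection may need different hormones, or IAA may just suit that cultivar better. You needn't settle this, because either explanation leads you to choose the medium on inoculated explants under selection. The benefit isn't established in blueberry, so run it as a comparison.

1. Prepare your regular medium and a second version with 0.4 mg/L IAA instead of IBA. Leave the cytokinin alone.

2. Inoculate all 800 explants as one batch and put half on each. Give both the same selection and lighting, so that only the auxin differs.

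3. Divide the number of independent GFP-positive shoots by the number of explants on each medium. Callus doesn't count, since you can already make that. Few or no shoots on both is inconclusive and calls for adjusting your numbers.

4. If you then screen doses, take small auxin steps, because the useful range appears narrow. A workable grid crosses 0.1–0.5 mg/L auxin, in steps of 0.1, with 1.5–3.0 mg/L benzyladenine, in steps of 0.5.

5. Allow for heavy losses. In the grapevine, no more than a few percent of explants give a fluorescent shoot, and most of those shoots fail to elongate. Elongate yours on the explant in darkness before rooting, and record confirmed plants separately.

If you see that stalled callus, give the whole next round to the two auxins and carry forward the one that delivers transgenic shoots.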